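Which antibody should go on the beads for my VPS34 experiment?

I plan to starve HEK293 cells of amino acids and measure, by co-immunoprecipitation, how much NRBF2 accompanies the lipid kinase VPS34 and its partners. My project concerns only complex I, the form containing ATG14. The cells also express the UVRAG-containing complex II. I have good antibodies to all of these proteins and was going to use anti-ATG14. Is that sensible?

Yes. Subunit baits can miss a change when you are asking about the portion of a complex that associates with a kinase. In Jurkat cells, for example, CBAP loss raises TSC1 in Akt pulldowns although TSC subunit pulldowns look unchanged.

Your question, however, is about complex I alone. VPS34 belongs to both complexes, so its antibody would mix complex II into your measurement, whereas ATG14 selects the one you want. Precipitate ATG14 beside an IgG control, blot for ATG14, VPS34 and NRBF2, and compare NRBF2/ATG14 between fed and starved cells.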